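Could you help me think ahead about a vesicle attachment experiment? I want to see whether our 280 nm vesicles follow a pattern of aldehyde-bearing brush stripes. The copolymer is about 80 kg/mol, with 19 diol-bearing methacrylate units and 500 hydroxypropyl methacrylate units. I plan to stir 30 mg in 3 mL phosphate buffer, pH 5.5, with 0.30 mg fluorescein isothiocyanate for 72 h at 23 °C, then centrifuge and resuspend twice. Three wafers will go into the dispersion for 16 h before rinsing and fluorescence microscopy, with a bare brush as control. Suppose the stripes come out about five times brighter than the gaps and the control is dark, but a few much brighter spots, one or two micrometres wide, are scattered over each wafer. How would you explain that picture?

The diols on the vesicle surface can form acetal links with brush aldehydes, and each vesicle makes many contacts, so it should survive rinsing. At 280 nm, a vesicle is near the optical resolution limit, so a bound layer looks like a fairly even glow.

Could labelling have changed the vesicles enough to mislead you? You have roughly 0.8 µmol of dye to 0.4 µmol of polymer. That is at most two dyes per chain of over 500 hydroxyl groups, or 1% by mass, and coupling at pH 5.5 will be far from complete. Most diols will stay free, and the long hydrophobic block will still govern the structure, so size and binding should change little.

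Your fivefold contrast and dark control therefore indicate that vesicles attach preferentially to the aldehyde stripes, with background light and a little nonspecific sticking in the gaps. The bright spots are most likely clumps of tens to hundreds of vesicles, left by incomplete resuspension of the pellets. Measure the stripe contrast away from them, and briefly spin the dispersion at low speed if you want cleaner images.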